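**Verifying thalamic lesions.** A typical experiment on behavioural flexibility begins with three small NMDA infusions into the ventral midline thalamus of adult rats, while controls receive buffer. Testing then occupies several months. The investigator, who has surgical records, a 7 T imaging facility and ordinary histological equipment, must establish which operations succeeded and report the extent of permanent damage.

Screen with T2-weighted MRI one hour after infusion, and measure permanent damage with NeuN immunostaining.

Delaying the scan gains nothing at this field strength, since hyperintensity is well defined within the hour and diminishes over the following days. Buffer alone causes very little. Confirm needle placement, then calculate bright volume as the sum of outlined areas times the distance between slices. Animals with little or none are likely failures. The bright region exceeds the final lesion roughly fivefold, but individual variation rules out a fixed correction.

For histology, immunostain 40 µm sections and choose every fourth from a random starting point. Delineate the region without neurons, counting gliotic tissue within it, and multiply the summed area by 0.16 mm. Add sections if the Gundersen-Jensen coefficient of error is above 7%. The customary cresyl violet stain labels glia as well, so low-magnification outlines enclose only about half the loss, and a smaller share after lengthy survival.

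Support for these proportions is limited, and laboratories disagree. Investigators should compare their own early scans, including controls, with histology before adopting an exclusion threshold.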